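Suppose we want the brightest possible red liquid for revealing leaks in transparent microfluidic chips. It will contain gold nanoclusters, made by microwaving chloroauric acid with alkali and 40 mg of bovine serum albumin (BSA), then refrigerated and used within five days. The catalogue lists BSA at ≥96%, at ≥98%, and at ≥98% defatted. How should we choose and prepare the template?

Fading is little threat, since refrigerated clusters peak around day four.

The open choice is among versions of a single ingredient. Refining changes the minor substances in a product, and these can affect the outcome as well. One brand of the euthanasia drug pentobarbital silences flow responses in rat arteries while another spares them, possibly because of additives.

With BSA, purity and fat content must be considered separately. Higher protein purity improves quantum yield, but so do bound fatty acids, probably by altering the clusters' surroundings. Simply using the most refined grade would sacrifice some light.

For use straight from the bottle, choose ≥98% BSA that has not been defatted. For the brightest liquid, take the defatted grade and add six palmitic acid molecules per albumin, here 62 µL of a 15 mg/mL ethanol stock. Add it before or directly after synthesis, and expect about a quarter more yield than without it.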